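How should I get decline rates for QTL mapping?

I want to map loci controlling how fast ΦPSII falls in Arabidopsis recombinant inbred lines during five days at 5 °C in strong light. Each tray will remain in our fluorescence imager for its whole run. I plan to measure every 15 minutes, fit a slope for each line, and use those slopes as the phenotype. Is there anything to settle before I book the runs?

Change the interval to 60 minutes first. Each ΦPSII value, (Fm′ − F′)/Fm′, requires a saturating flash, and flashing cold plants more often than hourly can depress their photosynthesis considerably, although the added light is trivial. Your slopes could then partly describe flash tolerance, and so could your loci. Extra points cannot average away that bias, and hourly data are ample for a decline lasting days. If you add dark relaxation steps, hold them to about two minutes, as longer ones may also be stressful.

The threshold is poorly established, so try a full five days with the parents. Give two groups the same cold and light, measuring one hourly and the other only before dawn. Compare their predawn Fv/Fm each day and their ΦPSII once at the end. A deficit in the hourly group means you need longer gaps.

Then put both parents in every mapping run and partition slope variance between run and genotype. If run accounts for most of it, don't trust a map built on those slopes.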